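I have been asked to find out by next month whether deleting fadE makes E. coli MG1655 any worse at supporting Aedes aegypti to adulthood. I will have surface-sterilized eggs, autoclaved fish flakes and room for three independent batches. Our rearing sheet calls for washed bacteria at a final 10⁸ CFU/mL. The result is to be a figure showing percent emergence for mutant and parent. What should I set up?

Emergence with this mutant depends on the starting dose. At the density on our sheet it matches the parent, whereas from a small inoculum only about half to two-thirds of larvae become adults. Following the sheet would give me two equal bars and the wrong conclusion.

So my main comparison has to start low. I'll try 10³ CFU/mL, plate what I add, and go higher if the parent doesn't reliably support development. Both strains also get the usual dose, and some larvae stay axenic. With one larva per well on equal food, I'll log adults, stalls, deaths and timing daily for 14 days.

I also need CFU from the water over time and from larvae, fourth instars included. This mutant can grow and colonize normally from a low start, but it reportedly fails to colonize under other conditions. If my counts are low, I'll try an intermediate dose and sort that out before claiming anything metabolic. If they are normal and the deficit appears only at low dose, I'll stay low and complement fadE.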